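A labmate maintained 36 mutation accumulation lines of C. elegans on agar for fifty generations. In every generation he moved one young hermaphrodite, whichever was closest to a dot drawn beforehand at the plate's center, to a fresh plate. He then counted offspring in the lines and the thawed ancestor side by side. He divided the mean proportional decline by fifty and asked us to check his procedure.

His procedure is sound. Sampling position becomes a concern when microbes grow for many generations into a colony and are always taken from its starved center or growing edge, which selects repeatedly among the variants there. Such colonies should be suspended whole before transfer.

These lines, however, pass through one animal in every generation. There is no colony of competing cell lineages to subsample, and nothing to resuspend. He should go ahead and report the decline per generation, with a confidence interval that treats the lines as replicates.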